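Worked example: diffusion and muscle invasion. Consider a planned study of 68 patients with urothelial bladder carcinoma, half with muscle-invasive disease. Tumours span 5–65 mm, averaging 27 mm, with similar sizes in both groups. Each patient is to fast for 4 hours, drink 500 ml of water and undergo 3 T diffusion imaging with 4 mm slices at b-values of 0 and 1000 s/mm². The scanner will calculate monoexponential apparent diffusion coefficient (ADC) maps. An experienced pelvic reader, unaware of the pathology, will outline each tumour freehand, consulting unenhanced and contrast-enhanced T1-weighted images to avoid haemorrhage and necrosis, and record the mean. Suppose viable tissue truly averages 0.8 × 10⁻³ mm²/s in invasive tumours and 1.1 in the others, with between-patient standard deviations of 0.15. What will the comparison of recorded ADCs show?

The invasive tumours will show a clearly lower recorded ADC, near 0.8 against 1.1 × 10⁻³ mm²/s, with some overlap between individual patients.

The true gap of 0.3 is twice the between-patient standard deviation. With 34 patients per group, its standard error is about 0.036, giving a 95% confidence interval of roughly 0.23 to 0.37. A threshold near 0.95 would ideally classify about 84% of patients correctly, and slightly fewer once measurement error is added.

The smallest tumours span only one or two 4 mm slices, so their voxels can include urine, which has a much higher ADC. However, a typical 27 mm tumour spans six or seven slices and offers plenty of uncontaminated interior. Sizes are also similar in both groups, so this averaging will raise a few readings on each side without approaching the scale needed to erase the gap. Excluding haemorrhage and necrosis keeps the means representative of viable tissue, and the shared protocol and blinded reader make the groups directly comparable.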